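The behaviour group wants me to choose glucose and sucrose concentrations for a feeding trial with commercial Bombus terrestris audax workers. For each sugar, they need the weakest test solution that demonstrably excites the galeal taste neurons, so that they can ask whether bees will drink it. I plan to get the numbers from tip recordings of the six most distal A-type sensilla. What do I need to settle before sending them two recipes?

Both recipes are really activation thresholds, so any error in my estimates goes straight into the feeders. The biggest decision is which sensilla to count. In these workers, sensilla 4–6 fire more to plain water than 1–3. Sorting will not help me, since in practice it does not separate those spikes from the main sugar neuron's. Taking raw firing as evidence of taste, I could recommend a solution that excites the galea no more than water does.

Could I keep all six and subtract water, or fit a position effect? Either treats the background as fixed, and lactose, xylose and mannose above about 10 mM shut it down. Its behaviour in stimulating sugars like mine is an open question. If it falls, I would subtract too much and might send a needlessly strong recipe.

I will use sensilla 1–3 in every bee. That has not been compared with correcting pooled counts, but it is workable, and losing half the positions buys me less water firing to confuse with sugar responses.

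At the bench, I need demineralised water and a series of each sugar including 10, 100 and 1,000 mM. Both dissolve well enough that I need not stop at 500 mM. I will add 1, 3 and 30 mM, because tenfold gaps are coarse for choosing a recipe. Contacts will last 2 s, with at least 3 min between them.

For analysis, I will band-pass the traces at 300–2500 Hz and count spikes from 0.1 to 1.1 s after the contact artefact. Each sugar gets a mixed model with concentration as a factor and bee as a random effect. Every concentration gets tested against water, since quieter does not necessarily mean silent.

The behaviour group will get the lowest glucose and sucrose concentrations at which sensilla 1–3 exceed their water response at post hoc p<0.05.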